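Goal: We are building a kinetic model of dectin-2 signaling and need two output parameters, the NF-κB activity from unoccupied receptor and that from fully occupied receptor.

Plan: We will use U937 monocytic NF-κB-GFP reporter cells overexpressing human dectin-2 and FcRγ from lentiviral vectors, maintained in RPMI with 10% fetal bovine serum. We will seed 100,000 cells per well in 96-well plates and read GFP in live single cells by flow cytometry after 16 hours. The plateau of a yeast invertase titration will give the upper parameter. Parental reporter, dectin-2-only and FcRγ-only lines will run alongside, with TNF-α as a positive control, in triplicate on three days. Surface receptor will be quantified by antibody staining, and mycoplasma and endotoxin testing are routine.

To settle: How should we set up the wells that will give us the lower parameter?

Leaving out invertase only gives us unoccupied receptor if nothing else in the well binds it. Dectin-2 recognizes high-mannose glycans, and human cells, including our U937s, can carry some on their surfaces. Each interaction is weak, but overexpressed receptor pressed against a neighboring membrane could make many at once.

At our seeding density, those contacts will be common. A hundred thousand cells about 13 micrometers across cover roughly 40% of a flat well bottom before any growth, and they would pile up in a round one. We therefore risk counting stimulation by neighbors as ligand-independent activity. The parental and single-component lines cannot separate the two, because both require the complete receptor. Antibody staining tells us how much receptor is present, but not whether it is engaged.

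Would the receptor be empty even on a cell with no neighbors? It would still sit among the glycoproteins of its own membrane and be bathed in those from serum. Sparse seeding or serum removal could therefore leave it partly engaged, so we need to block the binding site itself. Free mannose should compete with all these sources, and a single sugar cannot cluster receptors. Because ordinary GFP has a half-life of around a day, competition must start well before the assay to let earlier signal fade.

We should grow the dectin-2 and FcRγ line in mannose at a few tens of millimolar for about two days, keep it present through the 16 hours without invertase, and take the lower parameter from those wells. Parallel cultures in equimolar galactose will control for osmolarity, and TNF-α given in each sugar will show whether mannose dampens the reporter generally. A fall specific to mannose would support background glycan recognition. Competition and GFP clearance may be incomplete, so we should treat the remaining signal as an upper estimate.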